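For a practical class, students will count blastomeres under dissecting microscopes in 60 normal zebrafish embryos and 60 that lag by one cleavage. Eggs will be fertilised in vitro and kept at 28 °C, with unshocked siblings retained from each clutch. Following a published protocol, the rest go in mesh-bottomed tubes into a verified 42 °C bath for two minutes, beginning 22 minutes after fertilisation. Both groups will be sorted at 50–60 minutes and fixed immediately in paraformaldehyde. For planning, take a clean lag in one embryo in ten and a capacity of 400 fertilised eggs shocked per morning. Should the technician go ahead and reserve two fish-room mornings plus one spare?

At 22 minutes the egg is still a single cell preparing for its first mitosis. A mesh-bottomed tube lets hot water reach it almost at once and drains as it is lifted, so the two minutes should be a real two minutes. With the bath verified and the timing taken from a published protocol, there is little reason to recalibrate the shock.

What does the embryo do back at 28 °C? Heat at this stage can disturb centriole duplication, so that it makes its first furrow and then misses the second. At around an hour it has two blastomeres while its siblings have four. Others escape, cleave irregularly or die, but the planning figure of one in ten already allows for them.

Could the wrong embryo reach the lagging dish? An unfertilised egg may lift its chorion and form a blastodisc, but it will not produce two clean, equal cells. A merely slow clutch is no trap either, because in vitro fertilisation gives a common start and the unshocked siblings show when the second cleavage has happened. That comparison should be clearest towards the end of the stated window, and it is already part of the design.

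Then comes the wait after sorting. With cleavages about 15 minutes apart, a living embryo would soon change its count, but these go straight into fixative. Any later abnormality from a doubled genome is irrelevant for the same reason. Large early blastomeres remain countable after paraformaldehyde, and students need no proof of ploidy to count them.

Do the numbers leave room? Four hundred shocked eggs should give about 40 usable embryos, so two mornings give about 80 against the 60 required, with the normal group coming from retained siblings. Sampling noise on that total is only eight or nine embryos. Poor spawning or a weak clutch is the larger risk, and the spare covers it: even three mornings at half the planned yield would give about 60.

The technician should reserve the two mornings and the spare as proposed.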